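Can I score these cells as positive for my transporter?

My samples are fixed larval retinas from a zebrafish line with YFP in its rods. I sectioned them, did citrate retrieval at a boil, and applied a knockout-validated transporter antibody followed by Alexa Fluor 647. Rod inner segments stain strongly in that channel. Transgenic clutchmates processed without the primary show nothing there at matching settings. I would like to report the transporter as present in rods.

Go ahead and score them against your no-primary sections, keeping the settings fixed. Trouble arises when a target shares the reporter's channel, since YFP can survive a boil that quenches GFP, as well as borohydride, and pass for 488 staining. Your dye is 647, well separated from YFP, and the signal depends on a validated primary, so your reading stands.

If you ever add a green dye, first check that treated, unstained rods fall to non-transgenic background, as quenching is inconsistent between labs. Your present result needs no extra step.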